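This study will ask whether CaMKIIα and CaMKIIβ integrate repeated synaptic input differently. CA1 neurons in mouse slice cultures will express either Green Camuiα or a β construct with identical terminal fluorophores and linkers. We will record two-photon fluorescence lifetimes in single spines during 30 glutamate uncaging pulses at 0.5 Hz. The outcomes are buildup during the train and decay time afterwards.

The customary first analysis would normalize each trace and compare decay constants. We will defer it because double tagging appears to impair β assembly in cell-line lysate. Sustained activity requires phosphorylation between adjacent subunits, so both outcomes could fall however the traces are scaled. This consequence remains an inference in neurons.

Each sensor will therefore first undergo fluorescence-detection size-exclusion chromatography. Cleared HEK293 lysates will be run on Superose 6 alongside singly tagged references of the same isoform. We will quantify the fraction of peak area eluting after the reference, exclude cleavage on a denaturing gel, and cross-check size by fluorescence correlation spectroscopy.

Calmodulin-binding mutants should give no response, and autophosphorylation mutants should decay faster, by roughly tenfold for α.

Any construct with excess small species will receive new linkers or untagged partner subunits before repeat sizing and imaging. Differences that disappear will be treated as probable artefacts. We will attribute differences to isoforms only when both sensors pass and amplitudes are calibrated. Otherwise, we will report sensor differences, naming assembly as a possible cause.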